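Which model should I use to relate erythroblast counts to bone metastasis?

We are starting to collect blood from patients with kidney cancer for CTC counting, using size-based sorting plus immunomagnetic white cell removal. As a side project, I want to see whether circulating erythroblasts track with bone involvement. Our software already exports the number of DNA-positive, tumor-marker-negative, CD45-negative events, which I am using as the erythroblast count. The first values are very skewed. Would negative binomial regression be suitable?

That model is reasonable, but your outcome probably is not an erythroblast count. Something like two thirds of that gate could be bare nuclei. They travel with nucleated cells during size sorting and offer no surface antigens to beads or antibodies. An association with bone disease could therefore reflect those nuclei, and a real erythroblast effect could be buried under them.

Fix the measurement before collecting more samples.

1. Stain with a DNA dye, tumor markers, CD45/CD16, glycophorin A, CD41 and fluorescent concanavalin A, and acquire brightfield. The lectin marks nuclear envelope glycans, letting you identify bare nuclei positively.
2. Titrate it against whole cells and nuclei you have isolated on purpose. Surface binding and permeabilization can blur the distinction. For fixed preparations, try labeling beforehand and confirm that the controls still separate.
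3. Drop tumor-marker-positive events. Call the remainder bare nuclei if only the lectin is positive, leukocytes if only CD45/CD16 is, and erythroblasts if only glycophorin A is. Megakaryocytes need CD41 alone, in a continuous membrane pattern, with suitable morphology. Disregard punctate CD41 from adherent platelets. Keep everything else unclassified, remembering that it may contain marker-negative tumor cells.
4. Express every class per milliliter of starting blood and as a fraction of all DNA-positive, tumor-marker-negative events.
5. Inspect the scored nuclei for absence of cytoplasm, and put healthy donor blood through the same workflow. The four classes can explain more than 90% of background. Much less should send you back to your stains and cutoffs.

Then regress the glycophorin A-defined count on bone involvement, with log blood volume as an offset. Tabulate bare nuclei separately, without interpreting their source, since the stain cannot show their parent cells or exclude handling damage.

Do not rescue your existing exports with a fixed correction factor. The expected shares rest on little evidence, depend on the enrichment, and can be very different in a patient with abundant erythroblasts.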